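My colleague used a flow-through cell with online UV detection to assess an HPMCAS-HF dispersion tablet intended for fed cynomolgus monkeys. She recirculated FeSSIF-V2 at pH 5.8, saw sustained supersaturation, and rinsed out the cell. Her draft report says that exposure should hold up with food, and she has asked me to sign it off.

I would hold the report. Whatever the apparatus, success at pH 5.8 can conceal failure at 5.0–5.5, where this polymer scarcely dissolves and fed monkey intestines reportedly can lie. She should run separate five-hour loops at 5.0, 5.5, 5.8 and 6.0, each charged to at least twice crystalline solubility, and save the cell contents for microscopy. If the acidic loops never supersaturate and leave crystals in the matrix, her report should warn of diminished, much later exposure. That link is still tentative, so dosing with and without food must settle it.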